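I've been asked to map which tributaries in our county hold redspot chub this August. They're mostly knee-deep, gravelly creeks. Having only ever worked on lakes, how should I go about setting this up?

I'd snorkel a few short reaches in each tributary with a crew of two or three. Redspot chub swim in the open, and in knee-deep creeks a small seine is more likely to miss them. You only need a little over 1 m of underwater visibility, and cloudiness hurts seining too.

1. Start on the collecting permit and landowner permissions now. Ask your state fish biologist for existing records and any restrictions on handling the species.
2. Choose about three reaches per tributary, covering the lower, middle and upper portions that hold water all summer. Make each 100 to 150 m long, with at least two riffles and pools. Expect to finish three or four reaches a day.
3. Get masks, snorkels and an underwater camera. As backup, get a seine about 3 to 4.5 m long and 1.2 to 1.8 m deep, with 5 mm mesh and a well-weighted lead line.
4. Practice at a known redspot chub site, ideally with someone who can identify them. The red spot behind the eye is best developed in adult males, and juveniles can be confused with other minnows.
5. Measure horizontal visibility, then snorkel upstream in good daylight at about 2 m per minute, with one or two observers in lanes. Where you can't submerge a mask, walk slowly and scan.
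6. Seine where visibility is under 1 m, the reach is too shallow, or you need fish in hand, always after any snorkeling. Make eight to ten hauls per reach, working from downstream to upstream. In pools and runs, pull with the current, slightly faster than the water, and keep the lead line on the bottom. In riffles, hold the net still while someone kicks down toward it.
7. Record each pass or haul separately, along with coordinates, visibility, width, depth, velocity, substrate and temperature. Photograph chubs from every site, and release netted fish promptly.
8. Visit each reach at least twice, and map the results as detected, not detected or dry, with the method and effort shown.

Watch for mounds of gravel in runs. Males build these nests earlier in the season, and any that survive are a good hint to sample harder nearby.

Where boulders or roots keep snagging the net, a backpack electrofisher with a trained operator works better. Clean and dry your gear between drainages, and check upstream rainfall each morning, because creeks rise much faster than lakes.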